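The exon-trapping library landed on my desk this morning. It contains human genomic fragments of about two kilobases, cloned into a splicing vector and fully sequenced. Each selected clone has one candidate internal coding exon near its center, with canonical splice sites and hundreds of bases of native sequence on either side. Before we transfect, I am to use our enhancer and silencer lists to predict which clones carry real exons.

The shared vector makes it tempting to compare the candidates' motif counts directly. But every insert brings its own intronic surroundings. A candidate with few silencers could simply come from a fragment with few silencers throughout. What I want is a local dip in silencers and a local rise in enhancers, which real exons tend to show and most pseudo-exons lack.

So my background must come from each insert. I will take 100 bases on each side, leaving gaps of 20 before the candidate and 6 after, and trim 3 from both ends of the candidate itself. Scanning each sense-strand piece separately, I will count motif-covered positions once. With De as the covered fraction in the candidate and Di as that in the combined flanks, each list gives (De − Di) / max(De, Di), or zero if neither has matches.

Clones with negative silencer and positive enhancer values go first. I do not know how well this predicts trapping, so I will compare both rankings against the spliced products we recover.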